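Falling TIM-3 staining on cultured T cells is easily taken for falling production of this receptor. In fact the total can be rising, with much of it stored behind the cell membrane, where antibodies added to intact cells cannot go. Any method that acts from outside risks overlooking the sheltered share of its target.

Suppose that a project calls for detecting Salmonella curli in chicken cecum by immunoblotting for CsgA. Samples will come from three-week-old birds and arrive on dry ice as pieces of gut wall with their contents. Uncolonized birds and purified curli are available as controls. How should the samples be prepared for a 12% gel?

This target may be sheltered too. Formic acid must reach curli to dissociate it, as antibody must reach TIM-3, and tissue debris is the suspected obstacle. In mouse gut, the single treatment used for cultures can leave curli in the well, giving a false negative, while three rounds release monomer and dimer. Detergent opens a T cell but will not take these fibers apart. Chicken tissue is untested, so check it as follows.

1. Grind under liquid nitrogen. Boil 50 mg portions in 500 µL of SDS sample buffer for 10 minutes, pellet, and wash twice with water.
2. Give equal portions zero, one or three rounds of 500 µL of fresh 90% formic acid, one hour at −80°C and 24 hours of lyophilization. Use a hood and acid-compatible equipment.
3. Resuspend in 50 µL of sample buffer, spin, and load 20 µL immediately, unboiled, beside both controls.
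4. Transfer with the wells attached.
5. Adopt three rounds if they move more signal into the bands. Treat samples with signal only in the well further before scoring them.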